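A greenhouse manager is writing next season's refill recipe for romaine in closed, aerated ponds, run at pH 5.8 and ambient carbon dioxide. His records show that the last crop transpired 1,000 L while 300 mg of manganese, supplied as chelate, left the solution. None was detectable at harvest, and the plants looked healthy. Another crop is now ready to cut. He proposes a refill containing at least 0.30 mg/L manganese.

Base the refill on tissue analysis of the standing crop before adopting 0.30 mg/L.

**1. Why do his records not establish the crop's requirement?**

The 300 mg is only a ceiling on uptake. Plants may contain all of the depleted manganese or less than half, despite chelation and pH control, so no fixed discount works either. They can also be well supplied when none is detectable in solution.

**2. What should he measure?**

He should obtain the dry mass and manganese concentration of roots, mature leaves and young leaves, multiply each pair, and add the products. Dividing this uptake by total dry mass gives the whole-plant concentration. Any depletion beyond measured uptake remains unaccounted for and should not be credited to roots.

**3. How does he turn that into a recipe?**

He multiplies his target whole-plant concentration by the dry mass produced per liter transpired, about 3 g/L here. A target of 0.05 mg/g, for example, gives 0.15 mg/L. He should recheck the following crop and raise manganese only if its tissue shows a need.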